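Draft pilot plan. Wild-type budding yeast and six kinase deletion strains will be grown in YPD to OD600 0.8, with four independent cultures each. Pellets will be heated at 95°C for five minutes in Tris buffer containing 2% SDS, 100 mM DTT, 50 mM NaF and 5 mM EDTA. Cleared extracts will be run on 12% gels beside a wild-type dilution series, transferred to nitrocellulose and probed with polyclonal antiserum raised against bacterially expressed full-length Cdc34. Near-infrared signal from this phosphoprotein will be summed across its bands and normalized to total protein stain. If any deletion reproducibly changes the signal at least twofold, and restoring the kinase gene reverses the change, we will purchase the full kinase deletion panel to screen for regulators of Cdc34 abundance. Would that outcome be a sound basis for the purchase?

The purchase depends on whether a twofold change in signal means a change in the amount of Cdc34. Since you are deleting kinases, the first concern is that the antibody might respond to phosphorylation instead. That would be serious for a monoclonal or an antipeptide serum whose epitope contained a phosphorylation site. A polyclonal raised against the whole unphosphorylated protein normally recognizes many epitopes, so altering a few sites is unlikely to halve or double its binding to denatured Cdc34. Phosphorylation could also move protein between bands, but summing them takes care of that.

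Next, a deletion might change recovery, for example by shifting Cdc34 into a poorly soluble pool. Heating in 2% SDS with DTT leaves little room for this and rapidly inactivates most proteases and phosphatases. Differences in overall lysis or loading are handled by the total protein stain, while the dilution series shows whether a twofold difference lies within the linear range. With four independent cultures, a change that large should stand clear of ordinary blot scatter.

Deletion strains can carry secondary mutations, but reversal on restoring the gene ties the effect to the kinase. The effect could still be indirect, perhaps through slower growth or an altered cell cycle. Harvesting at the same density in log phase limits differences in nutrient exhaustion, and a kinase acting indirectly is still a legitimate hit in a screen for regulators of abundance. Mechanism can be worked out once you have the hits.

So yes, I am confident that a reproducible, rescued, twofold change would be a sound basis for the purchase. It would show that at least one kinase influences Cdc34 abundance and that your assay can detect it. Run the pilot as drafted and buy the panel if you get that result.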